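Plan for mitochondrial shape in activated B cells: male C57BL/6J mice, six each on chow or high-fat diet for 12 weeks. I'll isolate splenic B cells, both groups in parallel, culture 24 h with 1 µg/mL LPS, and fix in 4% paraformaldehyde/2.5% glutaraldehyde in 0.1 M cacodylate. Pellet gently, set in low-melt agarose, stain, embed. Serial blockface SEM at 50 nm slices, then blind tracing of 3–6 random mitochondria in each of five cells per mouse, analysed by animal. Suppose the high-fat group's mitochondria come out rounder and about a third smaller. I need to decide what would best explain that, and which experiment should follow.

Mitochondrial size and shape reflect the balance between Drp1-driven fission and fusion through the mitofusins and OPA1. Aldehydes preserve that state, and 50 nm slices give roughly six to ten sections across a mitochondrion's width, enough to detect a one-third volume change. The fixative is hypertonic and processing causes some shrinkage, but both groups share this, so it shouldn't create a diet difference. Swelling from injury would make mitochondria rounder and larger, whereas these are smaller. Tracing is blind and the mouse is the unit, so a consistent difference is credible.

The best explanation is that the high-fat diet shifts activated B cells towards fragmentation, through more fission or less fusion. Next I'll repeat the diets and 24 h LPS culture, and blot for total Drp1, its activating and inhibitory phosphorylations (Ser616 and Ser637, human numbering), MFN1, MFN2 and long and short OPA1. Counts in the existing stacks should show more mitochondria at similar total volume. If Drp1 is more active, I'll test whether dominant-negative Drp1 restores elongated mitochondria.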